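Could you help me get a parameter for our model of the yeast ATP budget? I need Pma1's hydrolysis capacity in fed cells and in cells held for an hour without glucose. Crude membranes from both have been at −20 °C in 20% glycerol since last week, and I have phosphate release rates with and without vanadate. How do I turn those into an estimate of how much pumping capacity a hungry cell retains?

Remeasure on membranes prepared that day before fitting anything. Starvation removes roughly 80% of Pma1 activity and frozen storage about half, despite glycerol. Together they can leave nothing detectable, so your starved sample's vanadate-sensitive rate may be entirely oligomycin-sensitive background.

Run uninhibited, 400 µM vanadate and 40 µM oligomycin wells for both conditions. Give the model (total − vanadate rate) − (total − oligomycin rate), treating values within replicate scatter as undetectable rather than zero. These loss estimates rest on limited evidence, so check fresh against thawed portions of one preparation.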